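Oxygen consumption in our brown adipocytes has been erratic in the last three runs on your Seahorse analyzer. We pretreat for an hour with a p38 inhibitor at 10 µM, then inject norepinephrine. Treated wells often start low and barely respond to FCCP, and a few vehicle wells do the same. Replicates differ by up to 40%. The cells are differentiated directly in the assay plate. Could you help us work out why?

The likeliest cause is an uneven or partly detached cell layer, since some vehicle wells fail too. Mature adipocytes are buoyant and lift easily during washes and mixing, giving both low baselines and weak FCCP responses. Patchy differentiation can add to the spread.

The quickest check is to photograph wells before washing, after pretreatment and after the run, looking at the center where oxygen is measured. Bare patches or rolled edges indicate detachment. Coat plates with gelatin or collagen, leave some medium behind at each change, pipette slowly against the wall, and try assaying a day or two earlier. If failing wells instead contain few lipid droplets, differentiate in a larger dish and reseed equal numbers around day four or five. Normalize to nuclear counts, although this won't rescue wells that have peeled.

The inhibitor may contribute, because treated wells fail more often. At 10 µM, many p38 inhibitors have off-target effects, and an hour is too short for reduced UCP1 expression to explain a low baseline. Compare 0, 1, 3 and 10 µM with matched DMSO and identical handling, scattering at least six wells per condition across the plate. Also inject it from a port after baseline readings. A drop within minutes relative to vehicle suggests a direct mitochondrial effect, in which case lower the dose or try an unrelated inhibitor, such as BIRB 796 at 0.1 to 1 µM.

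If intact wells still respond poorly, titrate FCCP from 0.5 to 4 µM, going higher if your medium contains BSA. Include wells without norepinephrine, because stimulated brown adipocytes may already be near maximal respiration. Check the raw oxygen traces as well. If oxygen approaches depletion or fails to recover between readings, use fewer cells, shorter measurements and longer mixing.

Should failures follow plate position or cartridge lot, run a cell-free plate with a cartridge hydrated overnight, and send technical support that file, the three affected runs and the lot numbers.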